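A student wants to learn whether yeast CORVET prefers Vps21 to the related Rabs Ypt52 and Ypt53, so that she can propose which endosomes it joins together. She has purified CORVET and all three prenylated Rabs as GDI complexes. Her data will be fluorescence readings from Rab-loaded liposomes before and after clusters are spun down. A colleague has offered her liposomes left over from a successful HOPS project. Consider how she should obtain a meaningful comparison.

**1. Her most important step is to make fresh liposomes with 10 mol% PI3P in a full dilinoleoyl vacuole mimic. Why, and from what?**

CORVET needs suitable lipids as well as a Rab. The leftovers probably hold only a tenth to a fifth of the PI3P it requires, so all three Rabs could appear ineffective.

She should trade PC for PI3P, combining 37.6 mol% dilinoleoyl PC, 18% dilinoleoyl PE, 18% soy PI, 10% long-chain PI3P, 8% ergosterol, 4.4% dilinoleoyl PS, 2% dilinoleoyl PA, 1% diacylglycerol and 1% fluorescent PE. Generous PI3P is not enough in bare dilinoleoyl PC/PE, or when palmitoyl-oleoyl lipids are substituted.

**2. How does she get a tethering value for each Rab?**

She extrudes one batch to 100 nm and divides it. Each portion receives one Rab per 1,000 lipids, 1 mM GTP and 20 mM EDTA. After 30 minutes at 30 °C, she adds 25 mM magnesium chloride. She then holds 0.17 mM lipid with 100 nM CORVET at 27 °C for 10 minutes and centrifuges for 5 minutes at 2,500 × g. Dividing supernatant fluorescence by the pre-spin fluorescence and subtracting the ratio from one gives the tethered fraction. Buffer-only and Rab-free samples go through the same steps.

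**3. When can she infer a preference?**

Vps21 must first give a signal well above both controls, and the Rabs must load comparably. If Vps21 performs poorly, she should examine PI3P content and the other lipids before doubting her proteins. Success with HOPS and Ypt7 validates only the procedure.

Any preference applies to these conditions. The 10 mol% figure has limited support, comes from Vps21 tethering and is not an estimate of PI3P on real endosomes. She can test whether her ranking holds across a PI3P series reaching at least 10 mol%, keeping PC plus PI3P at 47.6 mol%.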